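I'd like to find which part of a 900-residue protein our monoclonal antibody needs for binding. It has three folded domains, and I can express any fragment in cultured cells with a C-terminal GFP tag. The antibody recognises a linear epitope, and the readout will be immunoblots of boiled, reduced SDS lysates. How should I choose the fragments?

You might fear mistaking an absent fragment for a negative one, but GFP lets you detect each independently.

Mapping by deletion can mislead when leftover material suppresses the rest. In functional assays, half a domain may disable a protein that works again once the entire domain is removed. Such interference depends on how the protein folds, associates or localizes. Your samples are denatured and your epitope is linear, so the signal simply reports whether that stretch is present.

Use ordinary nested N-terminal truncations, about 100 residues apart, without regard to domain boundaries. Find the last positive and first negative construct, then make finer cuts between them. The point where binding disappears marks the epitope's N-terminal edge.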